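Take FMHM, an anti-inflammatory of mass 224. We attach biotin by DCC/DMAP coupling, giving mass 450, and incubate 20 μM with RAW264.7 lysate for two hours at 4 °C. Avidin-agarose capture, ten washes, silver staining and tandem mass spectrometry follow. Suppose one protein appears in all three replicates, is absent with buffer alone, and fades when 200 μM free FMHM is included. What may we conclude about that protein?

Let's start with what we built. FMHM at 224 plus biotin at 244, less water, gives 450, so the mass fits a single attachment. We have doubled the size of the molecule, and we should ask whether the tag spoils the binding responsible for its activity. It could, particularly with no spacer between the compound and avidin. But that would mainly make us miss proteins. To mislead us about this one, the probe would have to capture it through a feature that FMHM lacks, and then free FMHM should not compete. Here a tenfold excess of the untagged compound makes the band fade, which is our evidence that the parent engages it too.

Next we ask whether the protein simply sticks to the beads, or is one of the cell's naturally biotinylated carboxylases. Either would also appear with buffer alone, and ours does not. A protein recognising the biotin tag would have no particular reason to respond to free FMHM. So neither explanation fits both controls.

Finally, we could be catching a partner of the protein that actually binds, since complexes can survive in cold lysate. Ten washes and the recovery of just one protein make that less likely, because we would usually expect the direct binder to come down as well. Testing purified protein would settle it.

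We can conclude that this protein is a reproducible, competable FMHM-binding protein in RAW264.7 lysate, probably a direct binder, and a good candidate target. We have not shown that it is the only target, that it is engaged in living cells, or that it mediates the anti-inflammatory effect. For that, we would confirm binding of untagged FMHM in cells and see whether removing the protein, or mutating its binding site, changes the response to the drug.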